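# Alanine substitutions beside a binding motif can weaken binding

When you mutate candidate phosphosites in a region that also carries short binding motifs, a substitution can weaken a partner's binding even though it spares the motif's anchor. In human 53BP1, changing Ser-1148, a putative phosphosite five residues upstream of the first DYNLL1 anchor, to alanine modestly reduces DYNLL1 binding. Changing Thr-1171, inside the second anchor, reduces binding more, and combining the two reduces it further without abolishing it. If you protect only the anchors and blame every defect on lost phosphorylation, you may mistake a damaged binding site for regulation by a kinase.

The substitutions probably weaken the binding sites directly. DYNLL1 holds a strand of about eight residues, longer than the three-residue anchor, and Ser-1148 is predicted to lie at that strand's end. Binding does not require phosphate and is not significantly changed by irradiation, although basal phosphorylation could still contribute.

Before choosing substitutions, map each motif's predicted footprint, the whole stretch that the partner holds. Test sites inside footprints singly and combined, comparing binding with the parent and an anchor-disabled control. Look for partial losses, with and without phosphatase, and confirm complete dephosphorylation. If a mutant still binds less than the equally treated parent, the residue itself matters. If phosphatase lowers the parent to the mutant's level while leaving the mutant unchanged, phosphate at that site probably matters.

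If a flanking substitution weakens binding, first try a multi-site mutant that leaves every footprint unchanged. For DYNLL1, start by sparing the anchor, at least five residues upstream and a small downstream margin. These boundaries are estimates, so confirm that the construct binds normally. It will say nothing about the sites you retained.

A redundant route can hide a real defect. The 53BP1 double mutant loses nearly all radiation-induced foci when the oligomerization domain is also disabled, yet with that domain intact, foci form even with both anchors disabled. That anchor mutant still supports only about half of normal antibody class switching in mouse B cells. Disabling the domain alone abolishes switching, so use such a sensitized backbone only if it retains the function you measure. Don't assume that the flanking substitution alone impairs function, or that its binding effect carries over to other positions or partners.

Changing all three residues of both 53BP1 anchors to alanine is enough to abolish DYNLL1 binding. If an all-alanine phosphosite mutant keeps normal binding and function, those sites are dispensable for that readout in that backbone. But when binding and function fall together, test the substitutions inside footprints before crediting phosphorylation.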